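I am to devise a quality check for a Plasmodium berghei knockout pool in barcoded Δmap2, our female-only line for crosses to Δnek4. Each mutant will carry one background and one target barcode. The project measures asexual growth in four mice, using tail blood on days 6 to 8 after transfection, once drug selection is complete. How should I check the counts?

Leftover untransfected parasites are the obvious worry, but selection will have cleared them.

Using the background as a standard assumes that its mutation does only one thing, and shared machinery often defeats that assumption. Mutating a membrane protease's catalytic residues, for instance, can also remove its protective grip on a partner. Δmap2 does have a catch: after crossing, its barcode share drops and scatters in oocysts and sporozoites, which makes Δhap2 preferable for mosquito work.

That trouble arises after fertilization, however, and all my samples are blood, where Δmap2 holds a tight 50%. I'll keep the line, divide background reads by background plus target reads for each mouse, and expect half.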